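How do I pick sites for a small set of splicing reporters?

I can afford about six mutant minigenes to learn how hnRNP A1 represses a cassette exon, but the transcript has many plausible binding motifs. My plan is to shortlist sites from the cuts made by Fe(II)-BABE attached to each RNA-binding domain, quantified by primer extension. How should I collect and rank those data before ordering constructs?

Your shortlist depends on which cuts clear background, so compare two binding conditions before ranking anything. Buffer alone might not give your best map. PTB produces specific cuts on FAS pre-mRNA in dilute nuclear extract, apparently with better contrast, though support for that gain is slim and it isn't established for hnRNP A1.

Using active variants, probe identical RNA and conjugate concentrations in buffer and in 9% HeLa nuclear extract with 1 mM ATP and 20 mM creatine phosphate. Include a mock-conjugated, cysteine-free sample for each. Normalize lanes against invariant bands and divide by the appropriate control. A ratio of at least 2 marks a strong cut, and 1.2–2 marks a weak one that needs replication.

Make sure that disabling the probed domain reduces the cuts, particularly any found in only one condition. Even strong contacts can be dispensable for repression, which is what your minigenes will test.

Rank validated sites from the extract map if its cuts stand out better across repeats. Otherwise, order your constructs from the buffer map.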